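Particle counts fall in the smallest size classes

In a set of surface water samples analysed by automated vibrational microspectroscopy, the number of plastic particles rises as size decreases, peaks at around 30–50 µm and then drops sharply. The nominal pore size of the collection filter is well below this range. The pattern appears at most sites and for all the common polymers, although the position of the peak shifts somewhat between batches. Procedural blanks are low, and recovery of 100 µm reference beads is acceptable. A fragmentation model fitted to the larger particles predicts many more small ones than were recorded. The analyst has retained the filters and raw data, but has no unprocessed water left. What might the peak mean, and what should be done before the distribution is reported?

The peak most likely marks where detection becomes inefficient, especially as it shifts between batches and affects every polymer. Preparation losses come next. Real environmental depletion is possible, but neither the model nor recovery at 100 µm establishes it.

1. Compare peak positions with each batch's pixel size, aperture, exposure, thresholds and filter loading. Check whether small particles were never found or failed identification, then reprocess. Fast maps can shrink or miss particles because weak edge spectra go unassigned. This varies between labs, so check by overlaying any maps on optical images.
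2. Remeasure random filter areas at higher resolution, preferably by Raman, sizing particles optically and taking a longer spectrum at each centre. Extra small plastics confirm undercounting.
3. Take known quantities of 10, 20, 30 and 50 µm particles through the whole procedure in comparable water, and spike filters directly to separate preparation from detection losses.

Report the distribution above the size where recovery is demonstrated. Label smaller classes as minimum counts, and keep model extrapolations separate.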